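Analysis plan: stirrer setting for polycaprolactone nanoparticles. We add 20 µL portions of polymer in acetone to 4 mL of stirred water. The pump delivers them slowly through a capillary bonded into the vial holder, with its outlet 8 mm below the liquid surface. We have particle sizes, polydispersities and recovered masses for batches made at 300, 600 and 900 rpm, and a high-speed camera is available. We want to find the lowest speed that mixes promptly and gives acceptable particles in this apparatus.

The capillary outlet is submerged, so the feed enters the liquid without forming a falling drop. When drops do fall into a few millilitres of well-stirred solvent, a few centimetres of height can change mixing time as much as doubling the speed, and the two settings must be tested together. Here there is no fall, and the entry point is fixed. We will therefore compare stirrer speeds alone.

1. Keep the vial, stir bar, fill volume, portion size and pump rate the same as in the existing batches. Confirm that the outlet stays covered at 900 rpm.
2. Stand the vial in a flat-sided water bath and light it from behind to limit reflections.
3. Fill it with an acidified solution of methyl red and thymol blue. Deliver one portion containing an equivalent amount of base through the capillary, filming at 240 frames per second. Make at least four recordings per speed, each with fresh solution.
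4. Select one fixed image region and calculate the standard deviation of normalised green intensity in every frame. Average the last ten frames to obtain the fully mixed value. Record the time from addition until the signal has completed 95% of its approach to that value.
5. Report the mean time and replicate standard deviation at each speed. Leave speeds unranked if their difference is small compared with that scatter.
6. Tabulate these times alongside size, polydispersity and yield, calculated as recovered polymer mass divided by polymer mass added.
7. Choose the lowest speed that meets the particle specification, and confirm it with a fresh batch.

The indicator solution only approximates the polymer mixture, so the particle measurements will decide if the two disagree. The chosen speed will apply to this vial and capillary arrangement.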